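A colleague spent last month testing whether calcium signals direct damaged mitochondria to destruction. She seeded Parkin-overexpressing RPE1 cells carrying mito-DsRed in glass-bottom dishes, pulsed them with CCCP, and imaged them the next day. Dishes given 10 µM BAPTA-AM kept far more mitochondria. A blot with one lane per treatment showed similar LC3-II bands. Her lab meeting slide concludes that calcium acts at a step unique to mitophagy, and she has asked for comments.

The conclusion leans on the LC3 blot, which cannot show that autophagy was working. If formation and destruction of LC3-II both slow down, the band may look unchanged. This matters because 10 µM BAPTA-AM can suppress overall autophagic turnover, stranding mitochondria along with every other cargo.

The missing comparison is a bafilomycin A1 partner for each lane, treated at 200 nM for roughly two hours. With lysosomal breakdown prevented, active autophagy makes LC3-II pile up, while a stalled pathway adds little. She should normalize the bands for loading and take the bafilomycin value minus its partner as flux.

That measurement should decide her dose. She can cover solvent alone and 2.5, 5 and 10 µM, in both resting and CCCP-treated cells, using her imaging protocol's loading conditions. She should then repeat the imaging wherever flux tracks the solvent control. A partial clearance defect at 5 µM is plausible, though the margin is narrow and needs confirming in her own stock.

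For now, the slide should say only that 10 µM BAPTA-AM reduces mitochondrial clearance.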